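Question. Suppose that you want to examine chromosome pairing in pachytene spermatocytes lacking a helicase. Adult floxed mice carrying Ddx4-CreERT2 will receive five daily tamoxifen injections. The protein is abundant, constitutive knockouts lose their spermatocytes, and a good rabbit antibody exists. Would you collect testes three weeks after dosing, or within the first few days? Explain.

Model answer. The first option judges a triggered change long after the trigger. Whenever a system can clear or offset a change, a late sample understates it. In simulated digestion of some oily drug formulations, for instance, the drug concentration in the watery phase plunges within minutes and then partly recovers, so the final sample conceals the trough.

Here the change is protein loss, and cell death can remove the evidence. The constitutive phenotype warns that three-week testes may contain mainly spermatocytes that escaped deletion, suggesting poor knockout and normal pairing.

I would collect early. Even an abundant protein can vanish from nondividing spermatocytes within days. If those cells die without replacement, the negative fraction peaks and then falls. I would pilot 0, 2, 4, 6 and 8 days after the last injection, counting pachytene cells per tubule against tamoxifen-treated controls and staining for the helicase. I would then choose the earliest day with most cells negative and counts near normal, provisionally day 2.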